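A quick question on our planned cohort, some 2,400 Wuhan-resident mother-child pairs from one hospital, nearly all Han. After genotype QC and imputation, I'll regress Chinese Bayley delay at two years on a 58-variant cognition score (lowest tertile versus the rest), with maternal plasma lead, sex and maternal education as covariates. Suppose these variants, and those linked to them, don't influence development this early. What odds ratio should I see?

If neither these variants nor their linked neighbours affect development by two, the score has no direct route to the outcome. Being in the lowest tertile would then predict delay only if it marked something else that matters.

The candidate I'd think about is ancestry. Han populations have some genetic structure, mainly along a north–south gradient, and Wuhan draws people from several regions. To generate an association, though, subgroups would have to differ appreciably in both their average score and their rate of delay, even after adjustment for maternal education and lead. Allele frequency differences within Han are small, and these families live in one city and use one hospital. Across 58 variants, the differences will also partly cancel, since they are unlikely all to point the same way.

Let me try some generous numbers. Suppose there were two equal subgroups whose scores differed by a fifth of a standard deviation, with delay rates of 12% and 8%. The lower-scoring subgroup would make up roughly 54% of the bottom tertile and 48% of the rest. If it also had the higher risk, delay rates would be about 10.2% and 9.9%, for an odds ratio of roughly 1.03. The few non-Han families are too small a share to add much.

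Sampling noise is far larger than that. You will be comparing about 800 children with 1,600. Assuming roughly 10% are delayed, that gives about 80 and 160 cases, and a standard error near 0.14 on the log odds ratio. Adjusting for lead, sex and education won't move a null association in any systematic way.

So you should see an odds ratio close to 1.0, with chance putting it between roughly 0.75 and 1.3 in about 95% of cohorts like yours.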